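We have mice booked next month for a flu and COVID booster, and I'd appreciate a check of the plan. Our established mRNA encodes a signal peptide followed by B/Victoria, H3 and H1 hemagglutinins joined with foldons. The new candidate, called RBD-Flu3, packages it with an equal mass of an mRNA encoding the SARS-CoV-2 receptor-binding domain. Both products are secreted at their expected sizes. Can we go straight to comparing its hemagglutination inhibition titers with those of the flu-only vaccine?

Yes, go ahead. I would ask for a redesign if the RBD were fused ahead of B hemagglutinin, because that can cost B and neighboring titers even with foldons between them. Your RBD is translated from its own message, and B still leads the influenza chain.

Give both groups the same amount of influenza mRNA on the same schedule. After boosting, assay all three strains and report each geometric mean titer ratio with its confidence interval. Measure RBD-binding IgG as well to confirm that the new component works.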